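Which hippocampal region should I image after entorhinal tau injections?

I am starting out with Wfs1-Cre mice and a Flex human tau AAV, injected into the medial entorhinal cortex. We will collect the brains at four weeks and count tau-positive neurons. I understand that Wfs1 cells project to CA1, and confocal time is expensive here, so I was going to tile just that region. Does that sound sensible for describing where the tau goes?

Image the dentate gyrus too, and check your DV coordinate. This driver spares the dentate only when the injection is dorsal.

At AP −4.85 and ML +3.45 mm, DV −3.3 mm gives CA1-selective spread. Lower the needle to −3.7 mm and you should expect dentate tau with fainter CA1 labeling. Imaging only CA1 could make that look like poor spread. These expectations assume 700 nl of AAV2/6-Flex-P301L tau at roughly 3 × 10^11 genome copies per ml.

Ventral Wfs1 cells might include stellate cells that join the perforant path, but that is unproven. Support for the depth effect itself is modest, so try both depths with a Cre-dependent reporter, co-stain for Wfs1 and reelin, and locate the terminals.

For your tau animals, classify injection placement blind to the hippocampal staining, and never pool dorsal with ventral cases. Count somata at least twice as bright as negative neurons in the same image, then divide by subfield area. CA1 density minus dentate density should be positive after dorsal injections and may turn negative after ventral ones.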